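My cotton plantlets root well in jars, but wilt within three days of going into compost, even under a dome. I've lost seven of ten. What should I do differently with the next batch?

Harden them more gradually, since leaves grown in jars control water loss poorly. Loosen the lids over five to seven days before potting. Gently rinse off all agar, and use small pots of sterile, moist peat and perlite, about half and half. Cotton roots are brittle, so transplant before they coil.

Keep them at about 28°C in gentle light, out of direct sun. Leave the dome closed for five days, then open it progressively over two weeks. Water sparingly, with quarter strength feed after the first week.

Unpot a casualty too. White roots and crisp leaves suggest drying, while brown roots or a soft stem base mean rot, which calls for better drainage and earlier venting. If losses continue, graft valuable shoots onto seedlings about two weeks old.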